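Several tests can be wrong together when they rest on one assumption. Consider a yeast mutant that bursts without osmotic support, is hypersensitive to a wall-targeting drug, and keeps its wall alarm on. Everything says weak wall. Yet trapped glycerol can cause all three, probably by pressing against a fortified wall. Each test reports stress, and we assumed its source.

Now take an evolutionary problem.

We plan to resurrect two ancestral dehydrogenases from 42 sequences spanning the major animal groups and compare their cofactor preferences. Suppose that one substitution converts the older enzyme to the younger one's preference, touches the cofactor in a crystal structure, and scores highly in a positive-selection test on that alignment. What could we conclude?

Again our evidence shares a premise, and so cannot challenge it. There it was the source of stress; here it is the date of the change. The assay and structure say nothing about dates, and the selection test reuses the sequences that supplied ours. With so few descendants, several later gains can collapse into one ancient event, and we would credit the wrong residue.

We could conclude only that the substitution is sufficient in this background. It may never have occurred on that branch. Before calling it the cause, sample densely within each group, including early-branching members and close outgroups. Re-estimate the tree and ancestors, count independent origins, and require both placement and effect to hold.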